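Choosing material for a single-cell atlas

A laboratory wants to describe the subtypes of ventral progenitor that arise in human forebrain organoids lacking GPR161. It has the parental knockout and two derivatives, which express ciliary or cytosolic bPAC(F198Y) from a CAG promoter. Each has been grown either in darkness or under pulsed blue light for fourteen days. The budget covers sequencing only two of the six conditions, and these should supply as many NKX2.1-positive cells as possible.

Such cultures acquire ventral cells because losing GPR161 releases a cAMP-dependent brake on Hedgehog signalling. Prolonged cAMP elevation reapplies the brake, whether it comes from ciliary bPAC, cytosolic bPAC or forskolin. Work in zebrafish and cultured cells suggests that only ciliary cAMP should matter, making the lit cytosolic line look like a good source. At this expression level and duration, however, it is likely to be depleted of the very cells the atlas needs.

Rank the conditions by cyclase activity before considering location. The parental knockout, lit or dark, should hold the most ventral progenitors. The dark bPAC lines should hold similar numbers or somewhat fewer, and both lit bPAC lines the fewest. Sequence the two parental conditions.

Before dissociating anything, stain siblings for NKX2.1 and NKX2.2, and score PAX6 separately. Add FOXA2 and GSX2 to identify the region, since GPR161-null tissue can resemble hypothalamus despite a telencephalic protocol. Evidence comparing the compartments is limited, so let these stains establish how large the depletion is in the batch at hand.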